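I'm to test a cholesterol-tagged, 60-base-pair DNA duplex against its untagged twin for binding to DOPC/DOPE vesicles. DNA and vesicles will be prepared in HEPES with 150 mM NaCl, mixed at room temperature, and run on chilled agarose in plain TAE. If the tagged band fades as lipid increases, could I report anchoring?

Melting might seem a risk, but sixty base pairs will hold comfortably at these temperatures.

What makes me hesitate is the unvaried background, because abundant additives can have effects of their own. Buffer meant only to hold yeast at neutral pH can delay growth, for unknown reasons. In origami gel shifts, stabilising magnesium can glue DNA to lipid and mimic anchoring. Results differ among labs, so origami users should check, using 500 mM NaCl samples and cold, magnesium-free gels.

That bridge requires divalent ions, however, and my recipes supply none to the DNA, vesicles, gel or tank. There is nothing to remove. I'll run it as written, and if only the tagged duplex shifts, I'll report cholesterol-dependent membrane association.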